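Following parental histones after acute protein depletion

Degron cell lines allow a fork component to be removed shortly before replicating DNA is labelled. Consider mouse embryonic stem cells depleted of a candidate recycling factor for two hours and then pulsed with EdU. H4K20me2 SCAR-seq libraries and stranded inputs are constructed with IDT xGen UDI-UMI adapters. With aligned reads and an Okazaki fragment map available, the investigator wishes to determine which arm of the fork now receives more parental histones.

Analysis begins with the adapter record. Although read 1 is ordinarily expected to match nascent DNA, xGen UDI-UMI libraries are described as reporting the opposite strand. The conventional ratio would then produce a convincing profile with the two arms interchanged. For these libraries, define

Partition = (R − F)/(R + F),

where F and R denote fragments with read 1 on the forward and reverse genomic strands, before any swapping by software.

Obtain both as counts per million in 1 kb windows, averaging over 30 neighbours in each direction. Subtract the matched input, replace negative values with zero, and exclude windows in which neither strand reaches 0.3. When averaged around initiation zones, leading-strand enrichment is negative to the left and positive to the right.

Always include an identically processed reference, such as MCM2-2A cells, whose H4K20me2 is strongly enriched on the leading strand. Untreated cells with symmetric profiles cannot reveal an inverted sign. The reference is essential because the adapter effect is thinly documented and unexplained, and it should not be presumed for other UMI adapters.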